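To learn how ionic liquids wet carbon, researchers deposit them on a thin carbon film and examine the droplets. Too much liquid can lift the film, so that some droplets describe the underlying support instead. The general difficulty is that applying a test liquid can dismantle the very structure being tested.

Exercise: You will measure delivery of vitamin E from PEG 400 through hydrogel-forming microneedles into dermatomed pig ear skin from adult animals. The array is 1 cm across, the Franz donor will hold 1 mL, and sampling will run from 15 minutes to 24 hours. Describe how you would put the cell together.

Solution: The array corresponds to the film and the skin to its support, with liquid arriving after they are joined. Needles that separate early miss the tissue water needed for swelling, so delivery would be underestimated. This occurs on neonatal skin even beneath a permeable weight, and should be suspected on adult skin too.

Using less liquid protects the carbon, but this array must work submerged and needs mechanical support. Encircle it with a spacer about 0.5 mm thick to accommodate swelling, and press it in for 30 seconds. Add a rigid open grid, clamp everything between the chambers, and then fill the donor. Confirm in a trial cell that the needles remain inserted and have swollen by 24 hours.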